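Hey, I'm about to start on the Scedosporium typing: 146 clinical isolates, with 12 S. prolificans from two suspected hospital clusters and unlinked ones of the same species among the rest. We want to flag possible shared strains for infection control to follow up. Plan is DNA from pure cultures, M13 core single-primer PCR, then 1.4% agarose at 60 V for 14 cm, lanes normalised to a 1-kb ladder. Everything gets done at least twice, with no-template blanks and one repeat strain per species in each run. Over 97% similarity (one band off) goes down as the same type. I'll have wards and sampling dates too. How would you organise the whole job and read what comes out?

Let's confirm species first, then extract DNA by one method, equalise template and fix the PCR conditions. We'll spread cluster and unlinked S. prolificans across the same runs, and score bands before adding wards and dates.

Could variable amplification split one strain? It would have to change more than one band, and our duplicates and repeat strains measure exactly that. If they miss the cutoff, we repeat the run.

Could different strains look identical? They could if S. prolificans yields few patterns, but our unlinked isolates show how often chance matches occur. With both checks already built in, the method suits a screen for follow-up.

So we go ahead, compare within species, rerun candidate matches side by side, and then overlay wards and dates, counting each patient once per type. A pattern shared within a cluster but rare among unlinked isolates goes to infection control as a possible shared strain. Reproducibly different patterns argue against a single strain, though a mixed environmental source remains possible. A pattern also common among unlinked isolates tells us little. Matches don't establish a transmission route, so important ones merit environmental sampling and genome sequencing.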